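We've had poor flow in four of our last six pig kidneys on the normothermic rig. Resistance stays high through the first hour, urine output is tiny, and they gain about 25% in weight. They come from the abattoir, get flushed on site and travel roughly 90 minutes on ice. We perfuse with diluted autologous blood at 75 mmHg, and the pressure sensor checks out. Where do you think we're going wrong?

My best bet is that the kidneys arrive already injured by warm ischemia and incomplete washout. Ninety minutes on ice should be well tolerated. I'd check in this order:

1. Time the interval from bleeding to cold flush. Aim for under 20 to 30 minutes, ideally retrieving before scalding. Flush with about 500 mL at 100 cm until the effluent clears, checking for missed polar arteries.
2. Check the flush solution. Saline or Ringer's allows cold cells to swell, so use heparinized HTK, or UW.
3. Suspect the blood, since slaughter blood carries microclots, activated platelets and vasoconstrictors. Collect into 5,000 to 10,000 IU of heparin per liter, filter it, and preferably use washed, leukocyte-depleted red cells. Dilute to a hematocrit of 20 to 25% with about 4% albumin in the fluid, because crystalloid alone promotes edema.
4. Soften the start. Ramp from 40 to 75 mmHg over 15 to 20 minutes while rewarming, add a vasodilator such as verapamil, and make sure the vein drains freely.

Weigh each kidney before flushing, on arrival and after perfusion, and biopsy on arrival. Early gain or retained blood implicates retrieval, while gain only on the rig suggests perfusate, outflow or reperfusion injury.

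Then run a pair from one pig, comparing your current blood with washed cells and albumin. If both fail, try a surgically retrieved kidney to separate source from circuit.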